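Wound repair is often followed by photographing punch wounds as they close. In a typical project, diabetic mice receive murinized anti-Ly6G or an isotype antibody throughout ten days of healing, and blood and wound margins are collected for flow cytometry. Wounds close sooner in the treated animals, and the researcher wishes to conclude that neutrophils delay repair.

The natural first check is that neutrophils vanished and other cells survived. That overlooks gains: this antibody can increase monocytes, which themselves influence repair. Evidence for wounds is thin, so count both populations per microliter of blood and per wound, gating without the masked Ly6G. Compare with controls using ratios and confidence intervals. If monocytes increased, repeat with another regimen, such as the less efficient rat 1A8, verifying steady monocytes and substantial neutrophil loss in wounds. Attribute faster closure to neutrophil removal only if it recurs.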